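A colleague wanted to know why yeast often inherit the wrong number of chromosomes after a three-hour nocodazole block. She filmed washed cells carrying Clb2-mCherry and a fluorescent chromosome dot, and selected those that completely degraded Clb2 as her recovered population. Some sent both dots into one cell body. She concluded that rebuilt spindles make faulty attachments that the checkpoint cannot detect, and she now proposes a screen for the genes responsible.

The screen rests on an untested premise, because complete Clb2 destruction does not establish that the checkpoint was silent. Slippage remains common after drug removal, so roughly half or more of her selected cells may have exited while still signalling. That could explain the errors.

She should first image Mad2-GFP with Clb2 under identical conditions and count cells retaining a focus at degradation onset. She can compare that fraction with 1 − (1 − p)^16, where p is her dot's missegregation frequency, assuming 16 equivalent, independent chromosomes. Agreement would support slippage without proving it.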